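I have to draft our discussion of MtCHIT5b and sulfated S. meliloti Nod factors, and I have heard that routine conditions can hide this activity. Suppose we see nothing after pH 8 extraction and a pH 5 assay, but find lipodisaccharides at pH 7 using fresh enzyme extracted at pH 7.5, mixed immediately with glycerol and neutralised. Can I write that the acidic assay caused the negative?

No, I would have changed several things together. I can state that MtCHIT5b releases lipodisaccharides under the second procedure and that the first can miss this activity. Acid suppression is only a candidate, alongside losses during preparation and turnover too slow to detect. To separate buffer from preparation, I need one pellet purified both ways, with equal enzyme amounts incubated for 12 hours at each pH, plus empty-vector and chitin-oligomer controls. For this draft, I will report the working conditions and leave the cause unassigned.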